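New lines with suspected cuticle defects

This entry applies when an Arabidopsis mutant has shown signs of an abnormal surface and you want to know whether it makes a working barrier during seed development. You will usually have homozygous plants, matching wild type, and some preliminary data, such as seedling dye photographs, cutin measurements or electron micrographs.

1. Plan to test embryos directly. Seedlings can become leaky after normal embryonic sealing, and neither cutin content nor appearance demonstrates function.
2. Date flowers at opening and stain a wild-type series. Dye exclusion starts only near mid torpedo and improves afterwards, so early harvests conceal defects.
3. Collect all genotypes when embryos are fully expanded but undried. Confirm the stage in each, because delay can mimic leakage. Ideally, include a known leaky-embryo control.
4. Dissect with fine forceps and transfer intact embryos to baskets, which prevent further handling wounds.
5. Soak for one minute in 0.05% (w/v) toluidine blue, 0.4% (v/v) Tween 20. Rinse five times in excess tap water to clear loose dye.
6. Photograph with undyed embryos to show natural colour. Log staining frequency and extent, keeping malformed specimens separate. Sample generously, since a defect may show in only about half.
7. Inspect wild type first. If it is blue, revisit staging and dissection. Otherwise, increased mutant staining supports an embryonic defect in excluding this hydrophilic dye. Plate-reader measurements would need their own validation.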